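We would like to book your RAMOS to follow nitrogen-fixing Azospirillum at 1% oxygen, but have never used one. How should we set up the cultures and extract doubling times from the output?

Use nitrogen-free malate medium, supply 1% oxygen in nitrogen, and calculate doubling times from the exponential rise in oxygen transfer rate (OTR). Allow about three days for a pilot.

- Prepare liquid NFb with about 5 g/L malate at pH 6.8, omitting agar and yeast extract but keeping iron and molybdate. Add 50 mM MOPS, since malate consumption raises the pH.
- Wash an actively growing preculture twice and inoculate at OD600 0.02 and 0.05. Start gassing promptly to protect nitrogenase.
- Start with 10 mL per 250 mL flask at 30 °C and 300 rpm, measuring every 30 minutes. Run triplicates of each density, an ammonium control and a blank.
- Mention the 1% oxygen when booking, so that the gas, sensor calibration and leak tightness can be checked at that level.

Plot ln(OTR) against time for each flask and fit the straight section, ideally over two doublings. Doubling time is 0.693 divided by the slope, assuming constant respiration per cell. At 1% oxygen, the curve may round into its plateau over hours. Exclude that shoulder, since it inflates doubling times. A likely contributor is headspace oxygen falling as respiration rises and whenever the valves close to measure, so check the pilot's raw oxygen trace.

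Transfer capacity is only about a twentieth of that in air, so OTR may plateau early. Azospirillum can keep fixing nitrogen and growing on that plateau, but OTR then reflects oxygen supply. If the exponential section is too short, take doubling times from protein measurements in identically gassed parallel flasks. If only the ammonium control grows, reduce the shaking to lower dissolved oxygen.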